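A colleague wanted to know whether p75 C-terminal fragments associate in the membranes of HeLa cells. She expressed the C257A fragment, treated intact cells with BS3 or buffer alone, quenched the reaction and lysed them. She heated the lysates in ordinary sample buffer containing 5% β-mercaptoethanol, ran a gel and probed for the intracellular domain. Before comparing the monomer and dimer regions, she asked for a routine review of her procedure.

The amount of reductant needs special care when a p75 fragment dimer is held together by the Cys257 disulfide. Full reduction breaks that link, while omitting reductant can produce a smear and weak monomer, probably through aggregation. In that experiment, 1% β-mercaptoethanol is a useful starting point.

Her construct, however, is C257A, so it has no transmembrane disulfide to preserve. Any partners captured by BS3 are joined by amide bonds, which β-mercaptoethanol does not cleave. Her standard reducing buffer was the right choice, and lowering the concentration would gain nothing.

She should go ahead with the analysis. On an unsaturated exposure, she should locate monomer at about 25–30 kDa and look near 50 kDa and above for bands that depend on BS3, using the buffer-only lane as the reference. Such bands would support close association in intact cells, although size alone does not establish the partner's identity. Cross-linking captures only some complexes, so she should use band ratios only to compare samples treated alike.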